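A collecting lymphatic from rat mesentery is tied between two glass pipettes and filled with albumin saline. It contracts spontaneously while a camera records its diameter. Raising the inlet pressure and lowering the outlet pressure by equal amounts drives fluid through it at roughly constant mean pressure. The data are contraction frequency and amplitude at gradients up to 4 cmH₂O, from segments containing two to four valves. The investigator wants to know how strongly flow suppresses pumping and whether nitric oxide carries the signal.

The design follows from tracing how a pressure gradient becomes a signal.

1. The pipettes and vessel lie in series, so flow is Q = ΔP/(pipette resistance + vessel resistance). Added length and valves raise the denominator, as do narrower tips.

2. The endothelium senses wall shear, τ = 32μQ/(πD³), where μ is viscosity and D is internal diameter. At the same gradient and diameter, a longer segment therefore experiences less shear.

3. Weak shear releases little nitric oxide (NO). This probably explains why healthy three- or four-valve segments rarely respond, and why reading their flat traces as damage is misleading. Choose two-valve segments, most of which slow, typically to about half their baseline frequency.

4. When length is essential, support NO production with its precursor. Put 1 mM L-arginine in the 0.5% albumin saline filling the tubing, pipettes and lumen. Most long segments then lose both frequency and amplitude. Report this response as enhanced.

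5. To keep mean pressure constant, use resistance-matched pipettes with tips near 100 µm outer diameter. Equilibrate for 45–60 minutes at 3 cmH₂O and 37°C. Superfuse with albumin-free saline and apply 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Back at 3/3, require at least 75% of baseline amplitude within ten minutes.

6. L-NAME competes with arginine, so inhibition that survives it in supplemented vessels cannot establish NO independence. Test separate, unsupplemented two-valve vessels before and after 20–30 minutes in 100 µM bath L-NAME. Avoid 1 mM, which itself weakens contractions.

7. Acetylcholine stimulates endothelium without shear. If flow fails, apply 1–10 µM without L-NAME, expecting about 30% slowing, and then try flow in a short segment. If both work, suspect insufficient shear.

The resistance explanation is inferred and the evidence is limited. Pilot your rig, since wider pipettes or larger gradients might make arginine unnecessary.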